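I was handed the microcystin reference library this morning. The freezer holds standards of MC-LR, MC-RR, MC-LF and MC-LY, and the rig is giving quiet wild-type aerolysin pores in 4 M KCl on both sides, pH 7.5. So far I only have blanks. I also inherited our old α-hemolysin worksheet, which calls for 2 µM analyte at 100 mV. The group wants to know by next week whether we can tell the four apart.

My default would be to copy the worksheet, but that would put in forty times the MC-LR I need. Aerolysin takes these peptides up efficiently and can keep them for hundreds of milliseconds. In excess they give stepped blockades that often stay stuck, and I could easily mistake the low count for poor capture.

So I'll run LR, RR and LF separately at 50 nM in cis, and cap LY at 25 nM. LF and LY leave too slowly at 100 mV, which means the whole library gets recorded at 160 mV. I should expect two RR populations there.

The overload boundaries aren't well mapped, so I'll watch each trace before touching the pipette again. If I see steps or sticking, I'll dilute and check the voltage. If I see occasional tidy events, I'll wait.

I need over 500 events for each congener, from three or more pores. Then I'll fit Gaussians to 100 × (I₀ − I)/I₀, with I₀ the open current and I the blocked current, and confirm close peaks by sequential spiking.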